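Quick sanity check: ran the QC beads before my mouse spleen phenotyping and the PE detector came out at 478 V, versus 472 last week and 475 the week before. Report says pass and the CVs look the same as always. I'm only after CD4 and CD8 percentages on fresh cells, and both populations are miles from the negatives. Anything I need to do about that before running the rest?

No, go ahead and run them. A spread of 6 V is about 1%, which is normal variation as the QC software adjusts the voltage to keep the beads on target. With a pass, unchanged CVs and well-separated populations, your CD4 and CD8 percentages won't be affected, so use your usual settings and compensation controls.

I'd only mention it to the core if the voltage keeps climbing over several weeks, jumps by tens of volts, or comes with widening CVs.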